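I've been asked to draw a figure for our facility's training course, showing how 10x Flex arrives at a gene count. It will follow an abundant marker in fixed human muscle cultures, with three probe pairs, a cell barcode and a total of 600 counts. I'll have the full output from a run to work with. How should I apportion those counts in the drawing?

My instinct is 200 each, but that infers output from equal input across different sequences. Steps that capture or copy a mixture often favour some members heavily. Balanced pools of synthetic DNA can lose many designs during cloning, for reasons nobody has pinned down.

With probes in place of designs, an even split could vastly overstate the weaker two. Trainees would leave believing that every total rests on three solid measurements.

High expression won't protect me. Flex probes on one transcript can differ more than a hundredfold, and one may provide practically all 600 counts. I can't predict which, so I'll take the raw probe-by-barcode matrix, restrict it to real cells, and calculate each probe's mean with zeros included. Each mean divided by their sum gives the share to draw. A second panel will show the optional, still unproven adjustment: omit probes below a fifth of the strongest, and average those remaining.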